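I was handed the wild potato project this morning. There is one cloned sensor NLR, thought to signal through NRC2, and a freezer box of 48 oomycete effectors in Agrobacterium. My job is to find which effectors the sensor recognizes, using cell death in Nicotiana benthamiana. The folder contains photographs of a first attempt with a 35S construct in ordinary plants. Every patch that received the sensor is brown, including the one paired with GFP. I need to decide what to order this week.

Most people would try a weaker promoter first, and I am tempted too. But a foreign sensor can switch on N. benthamiana's own NRC helpers without an effector, and lower expression may not stop that. Adding a potato helper to wild type would leave the offending helpers in place.

So I need nrc2/3/4 seed and 35S clones of the NRCs from both species. I will express the sensor alone in knockout and wild type. If only wild type dies, the resident helpers are implicated.

Next I will try each helper in the knockout, with and without the sensor, beginning with our potato's NRC2. Coming from the donor does not guarantee that it will be quiet. It must also support death with a known compatible sensor and effector, or its silence means nothing.

Once a helper passes, every test patch in the knockout gets sensor, helper and one effector, starting at OD600 0.2 and scored on day three. Sensor plus helper is my negative control, and the known pair plus helper is my positive. Hits must disappear when I substitute an unrelated sensor.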